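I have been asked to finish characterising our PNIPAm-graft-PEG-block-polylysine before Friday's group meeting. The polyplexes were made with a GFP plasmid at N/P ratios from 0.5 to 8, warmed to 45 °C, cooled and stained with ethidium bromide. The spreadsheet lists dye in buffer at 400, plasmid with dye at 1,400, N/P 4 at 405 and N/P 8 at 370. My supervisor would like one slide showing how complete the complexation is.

The 370 catches my eye, because it is lower than dye alone. DNA cannot contribute negative fluorescence, so something is probably dimming the dye. Copolymers of this kind can do that without any DNA, by something like 25%. That also puts the 405 in doubt. Against a background of 400 it means 0.5% residual signal, but against 300 it would mean 10.5%. More replicates would only repeat the same bias.

I cannot just assume 300, though. The size of the effect is poorly established, its mechanism is unknown, and it may vary with concentration and buffer. I need a new plate.

First, I will give every ratio a partner well with the same amount of polymer, dye and buffer, but no plasmid. The partners must go through the same warming, cooling and waiting as the samples. These wells are what will decide the answer.

Next, I will read everything together: dye alone (B), plasmid with dye (D), fresh polyplexes (S) and their partners (P). For each concentration I will work out q = 1 − P/B. Should that be indistinguishable from zero everywhere, the single blank was adequate. Otherwise I will plot 100 × (S − P)/(D − B), leaving B in the denominator because the free plasmid never meets polymer.

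Then I will see whether the corrected curve levels off, and run a retardation gel to confirm binding. I want that check because polymer attached to DNA may not quench like free polymer, and intercalated dye could be dimmed too, so my subtraction is only approximate.

The axis will say "relative dye accessibility". It will not tell us how much DNA is uncondensed, and questions about compactness will need light scattering. The polymer may well still prove a good binder. If I cannot repeat the plate by Friday, I will show a range marked provisional and make no claim of complete exclusion.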